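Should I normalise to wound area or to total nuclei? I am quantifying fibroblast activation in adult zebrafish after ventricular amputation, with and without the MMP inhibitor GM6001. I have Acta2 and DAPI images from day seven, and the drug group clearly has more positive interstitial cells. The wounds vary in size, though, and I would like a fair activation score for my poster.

Neither denominator makes this an activation score. After zebrafish heart resection, activated fibroblasts raise postnb and fn1a/b without measurably raising acta2, and the Acta2+ cells added by GM6001 lack a col1a2 fibroblast reporter. Instead, count col1a2 reporter-positive, fli1a-negative cells and measure postnb and fn1a/b within them. The evidence involves just one reporter and inhibitor, so also check what fraction of your nonvascular Acta2+ cells carry the reporter. On the poster, call them unidentified interstitial Acta2+ cells, skip "myofibroblast-like", and explain that they do not demonstrate fibroblast activation.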